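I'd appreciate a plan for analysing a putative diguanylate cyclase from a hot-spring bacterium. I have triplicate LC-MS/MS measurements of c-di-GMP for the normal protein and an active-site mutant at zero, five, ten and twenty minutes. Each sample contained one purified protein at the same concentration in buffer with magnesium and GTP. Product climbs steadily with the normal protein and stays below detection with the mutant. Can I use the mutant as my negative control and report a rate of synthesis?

Yes, that control suits this experiment. Dead cyclases can mislead when they are expressed in cells to define a deletion strain's baseline. Such cells may retain near-wild-type c-di-GMP, sometimes supplied in part by pseudogenes with a catalytic domain beyond a premature stop, and the dead protein can push that pool below detection. Evidence for this is mixed, so anyone working in cells should check with an empty vector.

Your reactions contain purified protein in buffer. There is no cellular pool for the mutant to lower, so proceed normally.

1. Convert peak areas to concentrations using your standard curve.

2. Plot product against time for each replicate and fit the initial linear portion, allowing an intercept for any c-di-GMP present at the start.

3. Divide each slope by the enzyme concentration, stating whether you count monomers or dimers. Report the mean and spread, with the temperature and GTP concentration.

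4. Report the mutant as below detection and give the limit.

The comparison supports synthesis that depends on the protein's active site.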